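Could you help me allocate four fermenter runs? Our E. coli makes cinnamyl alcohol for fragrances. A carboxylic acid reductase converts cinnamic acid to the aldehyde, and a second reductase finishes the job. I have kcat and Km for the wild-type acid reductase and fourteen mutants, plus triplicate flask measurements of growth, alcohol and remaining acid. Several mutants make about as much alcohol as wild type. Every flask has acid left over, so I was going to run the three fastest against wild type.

Give one of those runs to the slowest mutant that still makes a normal flask titer, even if it is around tenfold less efficient than wild type.

Your enzyme makes a reactive aldehyde. At the low flux of a flask, the second reductase may keep up. In a fermenter, a fast first step can outrun it, so that aldehyde damages cells and enzymes or is oxidized back to acid, wasting ATP and NADPH. Leftover acid can therefore mean too much activity as well as too little, and your three fastest mutants could all fail for the same reason.

1. Use the flasks only to discard clear failures. Keep mutants with normal growth and titers roughly equal to wild type, given the scatter of your triplicates. Do not count residual acid against them.
2. For each survivor, calculate v = kcat × S/(Km + S) at low, middle and high plausible intracellular acid concentrations S, and divide by the wild-type value. Compare kcat/Km too, since S is uncertain.
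3. Run wild type, the best flask producer, the slowest survivor, and the mutant that fills the largest remaining activity gap. Keep this spread even if the flask titers are indistinguishable.
4. Follow alcohol, acid and biomass over time, and aldehyde if you can. Better growth and conversion at lower activity suggest overload, which you can test independently by lowering expression of the wild-type enzyme.
5. Replicate the winner and try it in fed-batch before making more mutations. If it stalls during feeding, examine the second reductase and its cofactor.

The evidence for this approach is thin, and overload is an inferred explanation, so do not assume that slower will be better. If raising expression increases your fermenter titer without harming growth, go back to the fast mutants.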